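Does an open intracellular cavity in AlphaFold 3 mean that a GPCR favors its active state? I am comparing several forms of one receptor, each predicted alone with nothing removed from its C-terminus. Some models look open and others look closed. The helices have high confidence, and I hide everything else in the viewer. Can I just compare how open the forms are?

These models arise from positioning all submitted residues together, including those you later hide. The disordered C-terminal tail can land in the effector cavity and mimic a partner, biasing confident helices toward opening despite its own low score.

Unhide it and look. Then remove everything beyond the end of helix 8 from each input, keeping the boundary identical, and predict about 100 new models per form. Compare those ensembles instead. Their differences can suggest conformational preferences worth testing, although the proportion of open models is not an active-state population.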